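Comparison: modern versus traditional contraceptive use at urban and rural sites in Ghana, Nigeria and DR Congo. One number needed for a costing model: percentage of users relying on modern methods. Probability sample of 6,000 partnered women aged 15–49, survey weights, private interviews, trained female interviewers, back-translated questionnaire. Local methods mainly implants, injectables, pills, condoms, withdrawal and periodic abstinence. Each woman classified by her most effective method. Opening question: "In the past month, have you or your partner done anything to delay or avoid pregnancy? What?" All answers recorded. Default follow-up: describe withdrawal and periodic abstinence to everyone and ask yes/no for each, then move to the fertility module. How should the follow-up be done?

I need modern users divided by all users, so both kinds of use must have a similar chance of being reported. Sampling and weights cover representativeness, while privacy, female interviewers and back-translation help with disclosure and wording. Classifying by the most effective method handles dual use, but only if I hear about both methods.

The default follow-up addresses a real gap, since women may not think of withdrawal or periodic abstinence as something to mention. Asking everyone should recover many of them. But it leaves modern methods entirely to spontaneous recall, which assumes that the opening question already catches those.

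Does it? It asks whether she or her partner has "done anything" in the past month. A woman whose implant was inserted last year, or whose injection was ten weeks ago, could sincerely say no. Condoms might go unmentioned if she uses them occasionally or mainly against infection. These are among the main local methods, and recording every answer cannot recover one she never gives.

An unreported modern user then either drops out of the count or, if she says yes to withdrawal, becomes a traditional user. Both errors lower my percentage. Suppose 100 users comprise 70 modern and 30 traditional, and I miss 14 of the modern ones. I get 65% if they drop out and 56% if they are all classified as traditional. I don't know the real omission rate, and evidence that prompting recovers many modern users is mixed, but that scale of error would matter for costing, and a sample of 6,000 won't reduce it. It could also distort site comparisons wherever the method mix differs.

Dropping the prompts would just bring back the traditional undercount, whereas extending them costs a minute or two.

I'll keep the opener, then give every woman, whatever she answered, a brief description and yes/no question for each modern and traditional method, including sterilization, IUDs and an "other" option. I'll keep the past-month window but word the long-acting items to capture protection during that month, whenever it began. Only then will I assign her most effective method.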